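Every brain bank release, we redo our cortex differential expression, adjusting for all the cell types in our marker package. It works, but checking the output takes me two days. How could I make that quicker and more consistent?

I'd turn your checks into one scripted report that compares each release with the last accepted run, so you only investigate what it flags. Quarto or R Markdown works well, with renv to fix package versions. Freeze the annotation, marker lists and model formula too, so changes reflect the data.

First, check whether every cell type deserves its place. In aged cortex, expect to drop oligodendrocyte precursors, whose markers, at least in BRETIGEA, share too little signal for a stable score. Calculate the median pairwise correlation among each type's top 100 markers. Roughly, 0.4 or above is usable and 0.1 is poor. Then rescore 100 times with 50 random markers from the top 500 (25 of 250 for precursors), and correlate the runs. Drop or rebuild types that do poorly on both checks. Make that decision once, keeping the full model as a sensitivity analysis.

These are reasonable starting rules for the report:

- Stop the run for duplicate donors, missing covariates, mismatched sample IDs or sex discrepancies.
- Flag samples more than three median absolute deviations from the median on library size, mapping rate or leading principal components.
- Flag cell scores that correlate below 0.95 with their previous values in shared donors, or run opposite to their canonical markers.
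- Flag variance inflation factors above 5, particularly for diagnosis, and new batches confounded with diagnosis.
- Plot the p-value histogram and old against new fold changes, flagging previous hits that reverse direction or move by more than a standard error.

Avoid checking genes individually just because they entered or left the significant list, as borderline genes always cross the FDR cutoff. When something does shift, rerun the new release on only the previous donors. If the shift remains, look at processing or metadata changes. If it disappears, look at the new donors and their effect on the scores.

Tune the thresholds on two or three past releases, making sure they catch the problems you found by hand, and keep exclusions with their reasons in a file the script reads. After a few days of setup, a clean release should take about an hour to review.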